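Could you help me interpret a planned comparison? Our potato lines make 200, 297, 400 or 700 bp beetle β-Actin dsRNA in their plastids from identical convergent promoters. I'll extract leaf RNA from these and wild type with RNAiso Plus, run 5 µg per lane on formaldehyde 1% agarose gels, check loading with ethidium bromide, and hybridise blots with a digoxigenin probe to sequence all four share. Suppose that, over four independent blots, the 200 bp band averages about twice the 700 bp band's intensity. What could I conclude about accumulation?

Because the probe recognises shared sequence, intensity reflects the number of molecules. Could degradation during extraction have selectively depleted the longer RNA? Halving a 700-nucleotide band would damage the much longer ribosomal RNAs even more, which your ethidium stain would reveal. RNAiso Plus also inactivates RNases rapidly, and random handling differences are unlikely to favour one line across four blots.

With intact, evenly loaded ribosomal bands, you can conclude that the 200 bp dsRNA accumulates to roughly twice as many copies per microgram of leaf RNA as the 700 bp version. By mass, the 700 bp product is still about 1.75 times as abundant.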